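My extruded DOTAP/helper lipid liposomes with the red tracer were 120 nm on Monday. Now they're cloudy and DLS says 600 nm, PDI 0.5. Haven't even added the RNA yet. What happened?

They have most likely aggregated, and possibly fused. The cloudiness says the change is real, although at a PDI of 0.5 the 600 nm figure means little. I'd make a fresh batch before committing any RNA. These are the causes I'd consider, likeliest first:

- The buffer may be screening the charge that keeps them apart. PBS, citrate and culture medium are particularly troublesome because multivalent anions bind DOTAP. Prepare and store them in 10 to 20 mM HEPES at pH 7.4, with 5% glucose if you need isotonicity.
- The mixture may be intrinsically unstable. DOPE favors nonlamellar phases, especially with salt or warmth, and several mol% of tracer can add to that. Cholesterol can crystallize above roughly 50 mol%. Keep the helper at or below half and the tracer at 0.1 to 0.5 mol%, if your experiment allows.
- Storage may have damaged them. Freezing against the back of the fridge causes fusion, while days on the bench allow oxidation and microbial growth. Keep them dark at 4 °C, ideally under argon.
- Something anionic may have got in, such as nucleic acid or detergent residue on a shared extruder. Clean it thoroughly and use new membranes and supports.

For a quick check, dilute a little twentyfold into low-salt HEPES, vortex, and repeat the DLS. A return toward 120 nm means loose aggregation. No recovery suggests fusion or tightly bound clumps, and a look under the microscope should reveal any crystals or bacteria.

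Extrude the next batch in low-salt HEPES at about 1 mg/mL, then move half into your current buffer. Measure both immediately and after one and three days, aiming for a PDI below 0.2. If only your buffer fails, you have the cause. If both fail, compare a batch without tracer and one with less helper. Meanwhile, extrude on the day you add RNA. Including 1 to 2 mol% PEG lipid also improves stability, though it can reduce delivery.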